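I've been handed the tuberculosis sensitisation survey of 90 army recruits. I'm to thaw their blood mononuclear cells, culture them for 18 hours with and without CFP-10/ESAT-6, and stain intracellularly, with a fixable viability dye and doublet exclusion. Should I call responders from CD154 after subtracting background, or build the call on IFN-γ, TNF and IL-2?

Sticky dead cells are everyone's first fear with thawed samples, but the dye lets me gate them out. I'm less comfortable with equating "higher than the control" with "has met this antigen". With any busy baseline, chance alone puts the test well higher about half the time when nothing has happened. Any general stirring-up by the stimulus adds to that. If CD154 is my busy baseline, I'll label unsensitised recruits as responders and report too high a prevalence.

That fits what is known of this assay: CD154 alone can greatly overcount, turning up in many people negative by interferon-gamma release assay (IGRA) and failing to follow conversion as cytokines do. I can't call it proven artefact, since its cause is open and other labs get mixed results. I'll pilot IGRA-negative and IGRA-positive recruits to see which readout tells them apart.

So I'll stain all four, but base calls on CD4 cells with any of the three cytokines. Each recruit must clear two bars: at least three times the unstimulated frequency, and a one-sided Fisher's exact test at a Benjamini–Hochberg false discovery rate of 0.01. Cells with only CD154 get their own column, marked as unconfirmed specificity.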